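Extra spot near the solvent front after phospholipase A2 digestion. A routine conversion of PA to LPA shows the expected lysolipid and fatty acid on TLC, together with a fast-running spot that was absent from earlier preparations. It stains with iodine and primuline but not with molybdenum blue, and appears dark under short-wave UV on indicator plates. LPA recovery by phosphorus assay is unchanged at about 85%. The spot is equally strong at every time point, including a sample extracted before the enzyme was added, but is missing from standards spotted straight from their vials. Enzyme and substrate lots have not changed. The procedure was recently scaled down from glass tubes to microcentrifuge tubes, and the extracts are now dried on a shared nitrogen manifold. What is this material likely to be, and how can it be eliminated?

The material is most likely a plasticiser, probably a phthalate from flexible tubing on the shared manifold. The next candidate is an additive extracted from the microcentrifuge tubes or tips, since polypropylene releases UV-absorbing antioxidants into chloroform. Contaminated extraction solvent is a third possibility. High mobility and UV absorption fit a nonpolar aromatic compound, and its presence before enzyme addition places the source in sample handling. The digestion itself is working normally.

One plate of lipid-free blanks should distinguish these sources. Using the usual volumes and times, dry one portion of extraction solvent in glass on the manifold. Vortex a second in a microcentrifuge tube with the usual tips, transfer it to glass and evaporate it away from the manifold. Evaporate a third that has touched only glass, also away from the manifold. Run them beside an affected extract in hexane/diethyl ether/acetic acid (80:20:1), which brings the spot away from the front. A spot in only the first blank implicates the manifold, in only the second the plasticware, and in all three the solvent.

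If the manifold is responsible, replace soft tubing with PTFE or stainless steel and rinse the needles and block with solvent. A separate clean nitrogen line will serve meanwhile. If the plasticware is responsible, use 1 to 2 mL glass vials with PTFE-lined caps and transfer solvents with glass syringes. A purely aqueous digestion can stay in plastic until extraction. For contaminated solvent, open a fresh bottle and avoid plastic dispensers. Keep Parafilm away from solvents throughout.

Existing preparations can be rescued on a small silica column in a glass pipette. Load in chloroform, wash out the contaminant and fatty acid with chloroform followed by chloroform/methanol (95:5), and elute LPA with chloroform/methanol/water (65:35:8), checking fractions by TLC. Preparative TLC is the fallback. Cleanup is worthwhile before cell assays or mass spectrometry, as plastic additives can interfere with both. Repeat the phosphorus assay afterwards.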